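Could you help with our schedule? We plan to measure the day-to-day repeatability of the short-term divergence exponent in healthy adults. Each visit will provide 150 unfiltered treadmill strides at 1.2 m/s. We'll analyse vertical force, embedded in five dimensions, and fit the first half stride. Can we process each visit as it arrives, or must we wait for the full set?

A preset window makes me ask whether it is being imposed on things with different timescales. When it is, each gets measured at a different stage. With force plates, divergence climbs quickly for about 0.5–0.75 stride in vertical force, 1.5–2 strides in mediolateral centre of pressure, and longer in anteroposterior, so one window can distort comparisons among them.

That requires unlike signals, and you have only vertical force, from the same people under the same conditions. Your half stride also sits within its usual rise, so there is nothing to wait for.

Process each visit as it arrives. Keep the speed and stride count constant, resample to 200 points per stride, and fit from zero to half a stride as planned. Then calculate repeatability from the paired exponents.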